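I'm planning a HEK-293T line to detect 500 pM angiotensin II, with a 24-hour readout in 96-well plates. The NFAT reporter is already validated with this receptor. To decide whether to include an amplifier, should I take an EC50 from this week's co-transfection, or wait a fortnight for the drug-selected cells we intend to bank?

The usual concern is whether the receptor couples to the reporter, but your validation covers that.

Your options differ in how evenly the cells carry the circuit. Freshly delivered DNA lands in wildly unequal amounts, and the resulting mix of expression levels probably skews a population's dose response. Changing the total DNA leaves that inequality in place.

This week's cells would carry your receptor in just that way, and with this receptor driving a composite CRE-SRE-NFAT reporter the EC50 can come out more than a hundred times too high, so your NFAT version may be affected too. Your 500 pM target could look hopeless, costing you weeks on an unnecessary amplifier.

Wait, because a transient curve can't tell you that the design is too insensitive. Make sure that at least the receptor is integrated, for instance by Sleeping Beauty, and select for about ten days. You needn't clone first. Expose the pool to 1 pM through 10 µM, confirm both plateaus, and fit the EC50 in independent runs. Consider amplification only if stable cells fail to give graded responses around 500 pM that clear the vehicle mean by three standard deviations.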